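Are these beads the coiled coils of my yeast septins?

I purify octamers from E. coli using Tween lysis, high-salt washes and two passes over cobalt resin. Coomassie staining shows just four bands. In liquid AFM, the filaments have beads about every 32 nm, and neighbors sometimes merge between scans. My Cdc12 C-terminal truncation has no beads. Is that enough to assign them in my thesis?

Not yet, because the truncation removes both the extension and anything it carries. Septins can apparently retain E. coli lipid through a purification like yours. Salt leaves hydrophobic binding intact, a clean gel says nothing about lipid, and cargo inherits the filament's repeat. Merging adds to the suspicion.

The decisive step is to analyze both constructs chemically. Extract each, plus a buffer blank, with chloroform and methanol. Use mass spectrometry to seek phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, along with Tween, which might also cluster. Quantify phosphorus in the washed organic phase, since septin-bound nucleotide inflates total phosphate. Include standards and a lipid spike so that a negative result means something.

If you find lipid, wash resin-bound octamers with CHAPS before cleaving the tag. Dialyze, confirm that lipid has fallen and the octamers are intact, and image again. Beads that disappear and then return when you supply lipid strongly support a lipid assignment.

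For now, write "putative co-purified lipid clusters." That interpretation of septin beads rests on imaging and deletions and still needs chemical confirmation.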